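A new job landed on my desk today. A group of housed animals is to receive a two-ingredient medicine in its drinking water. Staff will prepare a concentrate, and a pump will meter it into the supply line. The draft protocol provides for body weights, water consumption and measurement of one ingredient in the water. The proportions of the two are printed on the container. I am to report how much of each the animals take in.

What do those printed proportions actually tell me? They describe the container's contents. After dilution, storage and pumping, the less soluble ingredient may be mostly missing. With trimethoprim and a sulfonamide, inferring one from the other can overstate intake more than tenfold, even when newly mixed concentrate looks flawless. So my essential amendment is a separate result for each ingredient where the animals drink.

My order of work will be as follows.

1. I'll calculate each concentrate strength as drinking-water target divided by pump fraction. Solubility tables can flag a risk, but they can't guarantee a minimum delivery.
2. I'll try the concentrate in the site's water, at its temperatures, for as long as a batch will stand. A brief visual check could mislead me, even with organic solvent in the product.
3. I'll have both ingredients quantified in the concentrate and at several drinking points, just before each replacement and around 1, 4, 8 and 12 hours after it.
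4. I'll express each result as a fraction of its target. An early shortfall in both suggests pipes still filling. A lasting shortfall in one means selective loss, and the concentrate results will help place it in the tank or downstream.
5. I'll calculate daily mg/kg as the sum of interval concentration (mg/L) times interval consumption (L/kg). If an assay is unavailable, I'll write "not determined" and footnote the intended dose, cautioning that actual intake could be much smaller.
6. I'll arrange daily checks for sediment, a final flush and several more days of sampling to catch lingering drug.

Poor recovery would send me to a different formulation, or a thinner concentrate pumped at a higher fraction, followed by fresh assays. Little is established about how losses vary between systems, so I won't borrow a correction factor. I can use the printed ratio if our assays show it holds. Attributing an effect to both ingredients would also require plasma measurements.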